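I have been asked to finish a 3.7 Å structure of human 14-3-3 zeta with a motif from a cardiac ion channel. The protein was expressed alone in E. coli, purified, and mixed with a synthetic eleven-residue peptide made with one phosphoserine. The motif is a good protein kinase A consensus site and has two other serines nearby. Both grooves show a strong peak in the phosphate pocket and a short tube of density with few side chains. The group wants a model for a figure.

The phosphate was installed chemically at one defined serine, on a free peptide. I would worry if this were a fusion co-expressed with protein kinase A, which can apparently phosphorylate a linker serine just before the motif's arginines and let that segment bind backwards. Then I would count residues from the folded domain and test both directions. Here there is no linker, and no kinase has touched the other serines. I will place the known phosphoserine in the pocket, follow the usual direction from a related complex, refine, and check the omit map.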